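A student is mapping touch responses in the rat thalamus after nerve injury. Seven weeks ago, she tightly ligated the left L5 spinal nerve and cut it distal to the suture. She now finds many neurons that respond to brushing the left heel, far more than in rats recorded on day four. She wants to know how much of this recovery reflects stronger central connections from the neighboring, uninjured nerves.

A tied and cut L5 nerve can reconnect with the limb. Axons emerge just proximal to the suture, grow around it and rejoin the sciatic nerve, where they can be stimulated by two weeks. They reach the paw by three to four.

**Question 1. Why can she not credit the recovery to uninjured nerves?**

The earliest arrival in days is roughly the distance from the injury divided by 4 mm/day. Skin 96 mm away gives 24 days, and tracers can reveal a connection a few days sooner. By day 49, brushing may excite both spared and regenerated afferents, so ignoring L5 could overstate the spared contribution.

**Question 2. How can she tell whether L5 has reconnected?**

Regrowth may vary with surgical technique, so she must check her own rats. She should inspect the ventral side of the ligature under a dissecting microscope for a strand that starts translucent and later whitens. An intact knot does not prove disconnection.

To test conduction, she should record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic nerve and probing the skin, sampling most of the root. This is destructive, so it comes last or uses separate rats. Changing myelination makes conduction velocity unreliable for classifying these fibers. In new animals, she can also inject DiI into the paw just after transection and look for labeled L5 ganglion neurons at seven weeks.

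**Question 3. Which step actually isolates spared input?**

She should free the stump and cut it, with all regrowth, at the original injury site just before recording, then confirm that sciatic stimulation no longer activates the L5 root. Re-cutting can also silence most spontaneous L5 firing and so alter central excitability. She should therefore compare responses before and after. What remains is carried by spared afferents, while what disappears may reflect lost L5 touch input, lost background drive or both.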